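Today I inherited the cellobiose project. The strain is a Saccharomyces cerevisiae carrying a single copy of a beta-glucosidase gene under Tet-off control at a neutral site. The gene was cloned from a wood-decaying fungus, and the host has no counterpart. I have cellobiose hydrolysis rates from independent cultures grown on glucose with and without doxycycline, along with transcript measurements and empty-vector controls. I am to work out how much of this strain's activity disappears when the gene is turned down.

Is the untreated culture a fair reference? I would doubt it if we had replaced the promoter of one of the yeast's own genes. Such a strain can be partly defective before any drug is added, even with ordinary growth and transcript levels, and I would need the wild type and a native-promoter add-back to see the whole effect.

This gene, however, comes from another organism. The host had no allele to lose and no native regulation of it to disturb. The untreated engineered strain is exactly the state I have been asked about, so the plain comparison is right and there is nothing to add back.

I will normalize each rate to cell mass and subtract the matching empty-vector background. Then I will divide the doxycycline value by the untreated value for each culture pair and report one minus that ratio as the fraction of activity lost, with a confidence interval across cultures. The remaining transcript level will go beside it, because repression may be incomplete. I can finish this with the data I have.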